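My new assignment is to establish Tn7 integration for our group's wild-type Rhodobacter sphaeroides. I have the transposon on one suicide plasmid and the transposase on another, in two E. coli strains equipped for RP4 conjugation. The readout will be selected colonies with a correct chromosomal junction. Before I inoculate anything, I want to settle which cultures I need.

The natural first try is recipient plus both donors. In this host, though, that can yield nothing, and I might wrongly write off Tn7. An apparently unnecessary conjugal helper, E. coli carrying pEVS104, brings integrants back. I don't need its unknown mechanism explained to justify one more tube. My reserve plan for poor counts is to have the recipient express tnsABCD in advance from replicating pTNS++, then cure the plasmid afterward. That gives a large gain over triparental mating but takes extra construction. I'll inoculate four cultures, helper included.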